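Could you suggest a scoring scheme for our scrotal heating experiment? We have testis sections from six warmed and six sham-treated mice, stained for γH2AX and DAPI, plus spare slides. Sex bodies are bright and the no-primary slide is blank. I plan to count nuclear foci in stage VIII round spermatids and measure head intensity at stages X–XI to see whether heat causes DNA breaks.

First find out whether your signal follows the acrosome, which hugs the nucleus and could inflate scores within a DAPI outline. Anti-γH2AX may cross-react with it, although this is unconfirmed and labs disagree about round spermatids. Your controls cannot tell: omitting the primary also removes cross-reactive staining, and sex bodies only demonstrate binding to the intended target.

Stain the spares for γH2AX, DAPI and peanut agglutinin (about 5 µg/mL). Acquire channels sequentially at 0.3 µm confocal spacing, checking bleed-through with single stains. Inspect each stage in sham mice, plane by plane.

Only at stages showing overlap, subtract the acrosome mask, dilated by your measured optical blur, from the DAPI mask. Otherwise score whole nuclei. Start with foci at twice nucleoplasmic background across two planes, calibrating on untreated and irradiated tissue. Compare background-subtracted head intensities at matched steps, since steps 9–12 carry genuine γH2AX.

If you mask, compare each mouse's unmasked, masked and wider-margin scores, and report excluded volume and unscorable cells. Confirm any heat effect with an independent antibody and TUNEL.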